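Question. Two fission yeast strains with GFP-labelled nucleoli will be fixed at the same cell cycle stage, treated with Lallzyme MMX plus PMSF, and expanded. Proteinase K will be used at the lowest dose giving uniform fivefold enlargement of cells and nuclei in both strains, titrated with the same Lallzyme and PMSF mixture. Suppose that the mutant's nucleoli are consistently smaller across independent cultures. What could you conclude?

Model answer. Nucleolar size varies through the cell cycle, but the strains are matched for stage.

An inhibitor followed by a minimal digestion raises a subtler possibility. If a dose is established while an earlier reagent is lending unnoticed help, it becomes too small once that help is removed. Lallzyme's weak protease probably assists homogenization in this way, which would explain why PMSF spoils expansion at 3 U/ml proteinase K. Poorly expanded structures then look falsely small.

That failure requires a dose that counts on the extra proteolysis. This one is chosen with PMSF already present, and expands both strains properly under those conditions, so no contribution is being withdrawn.

The ordinary reading holds: the mutant has smaller nucleoli at this stage. Run the preparation as planned, divide the diameters by the measured expansion factor, and report the difference with its uncertainty across cultures.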